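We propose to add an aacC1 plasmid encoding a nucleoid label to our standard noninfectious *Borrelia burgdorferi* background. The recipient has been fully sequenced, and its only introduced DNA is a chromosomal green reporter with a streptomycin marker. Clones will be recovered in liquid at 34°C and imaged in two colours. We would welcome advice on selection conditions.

The two constructs won't compete for replication, since the first is chromosomal.

I did pause over using a previously engineered strain as the sensitive baseline, because a stock's history can decide an outcome that we then ascribe to our treatment. HepG2 cells are a cautionary case, having so little NSD1 RNA that an uneventful knockdown can be misread as redundancy. The corresponding hazard in *Borrelia* is PflgB-aphI, which can raise gentamicin's inhibitory concentration from 20 to 80 µg/mL, possibly through a side reaction of its enzyme. Parents carrying it need at least 80 µg/mL, verified beforehand.

That hazard requires the kanamycin cassette, and your sequence shows that it is absent. The streptomycin marker gives no major cross-resistance. Select with the ordinary 40 µg/mL gentamicin, maintain streptomycin at 100 µg/mL, and do the routine PCR confirmation before imaging.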